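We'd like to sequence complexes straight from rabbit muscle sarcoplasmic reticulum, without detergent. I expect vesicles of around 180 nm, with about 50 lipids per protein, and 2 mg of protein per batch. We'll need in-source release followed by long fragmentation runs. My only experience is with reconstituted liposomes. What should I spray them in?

You're moving to a sample with much less packaging around each target. That probably reduces the help needed to unwrap it, but tightly packed material also clumps more readily, which a familiar recipe may do nothing to prevent.

Your liposomes may have had twenty times as much lipid per protein. If you wash these vesicles clean and add the customary strong supercharger, I suspect that aggregation will cut your sequencing runs short.

Let the lower lipid ratio guide you to a milder agent. Ordinary glycerol, which we're taught to remove, gives bacterial vesicles both adequate supercharging and a lasting spray. Try 5% (v/v) in 500 mM ammonium acetate, at roughly 300 μg/mL protein. Muscle membranes may behave differently, so run a portion without it at the same settings. Keep the glycerol if more complexes appear without collision-cell activation and the signal survives about 2,000 microscans.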